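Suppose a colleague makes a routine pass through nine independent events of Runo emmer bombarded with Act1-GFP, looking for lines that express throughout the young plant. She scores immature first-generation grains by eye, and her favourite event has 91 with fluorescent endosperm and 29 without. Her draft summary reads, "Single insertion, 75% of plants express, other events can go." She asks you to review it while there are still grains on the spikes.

Her counts fit one locus expressing in endosperm, but all three statements go further than that.

"Single insertion" needs a Southern blot, because bombarded events that segregate 3:1 often carry several insertions.

"75% of plants express" needs plants. In this very material, some grains with fluorescent endosperm give dark seedlings, and the occasional event gives no fluorescent seedling at all. Embryos can segregate differently even when endosperm fits 3:1, so her figure may be too high.

"Other events can go" would remove her alternatives before she knows whether she needs them, which could cost a generation.

She should culture embryos, 20–25 days after anthesis, from about 30 fluorescent grains and some nonfluorescent grains of each of several events, including wild-type controls. The seedlings can be scored in about a week. If her favourite's fluorescent grains all give fluorescent seedlings, she can continue sorting on endosperm with spot checks. A few dark seedlings would mean selecting at the seedling stage, and a majority would mean choosing another event. Until then, she should keep all nine.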